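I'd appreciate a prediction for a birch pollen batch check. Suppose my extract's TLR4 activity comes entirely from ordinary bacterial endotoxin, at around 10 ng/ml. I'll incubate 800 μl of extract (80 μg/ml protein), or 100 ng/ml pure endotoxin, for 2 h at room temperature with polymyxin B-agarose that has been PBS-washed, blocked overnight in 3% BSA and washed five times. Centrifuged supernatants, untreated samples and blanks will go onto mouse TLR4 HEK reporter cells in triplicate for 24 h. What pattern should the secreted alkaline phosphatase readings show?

I first compare the load with the resin's capacity. The extract contains about 8 ng of endotoxin, and the same volume of pure control contains 80 ng. Polymyxin B-agarose typically binds on the order of hundreds of micrograms per millilitre, so even a 20 μl bed should hold roughly a few micrograms. The extract's 64 μg of protein is unlikely to compete away that margin, and two hours is reasonable for binding if the beads stay suspended.

Could the BSA block fill those sites or contaminate the samples? A millilitre contains 30 mg of BSA, which at a rough 1 to 10 ng of endotoxin per milligram would bring 30 to 300 ng. That is still well below capacity, and five washes should remove the unbound material. I would expect a buffer blank exposed to the blocked beads to stay low.

The closer comparison is between residual endotoxin and reporter sensitivity. These cells typically begin responding at roughly 0.01 to 0.1 ng/ml and approach a plateau at around 1 to 10 ng/ml. Assuming 99% removal and a tenfold dilution into the wells, the extract falls from 1 to 0.01 ng/ml and the control from 10 to 0.1 ng/ml. Both drops would be clear. At only 90% removal the control could still read high, though the extract should still fall appreciably.

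I expect strong alkaline phosphatase signals from both untreated samples, with pure endotoxin equal or higher but probably not tenfold higher. The treated extract should fall to near the blanks, and the treated pure endotoxin should also drop markedly, perhaps retaining some signal because it started with ten times more. If that control stays high, read it at further dilutions before concluding that the resin failed.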